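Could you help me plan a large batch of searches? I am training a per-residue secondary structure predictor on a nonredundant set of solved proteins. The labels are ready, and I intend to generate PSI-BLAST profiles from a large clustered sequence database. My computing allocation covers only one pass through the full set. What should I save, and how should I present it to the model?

The standard recipe keeps a sigmoid-scaled third-round profile, but that discards the early profiles, which can describe your protein better. Deeper searches collect remote homologs that need not share its local structure, and you may lose a point or two of accuracy.

Spend your allocation on two rounds and keep both. Run each full sequence with `-num_iterations 2 -save_each_pssm -save_pssm_after_last_round` and give `-out_ascii_pssm` a filename. Permit thousands of hits. Try a handful of chains first to make sure two profiles are written, and duplicate the first wherever a search converges early.

For each residue, join the 20 log-odds from round 1, the 20 from round 2, and the one-hot encoding. Take care not to read the percentage columns. Skip the sigmoid, although that is a smaller and less certain gain.

Other groups have had mixed outcomes, so pilot this on a subset, running a third round there for comparison. Compare the stack with each round alone, and raw with sigmoid scores, across several seeds. Once you have chosen, evaluate a single time on proteins under 25% identity to everything used in training or validation.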